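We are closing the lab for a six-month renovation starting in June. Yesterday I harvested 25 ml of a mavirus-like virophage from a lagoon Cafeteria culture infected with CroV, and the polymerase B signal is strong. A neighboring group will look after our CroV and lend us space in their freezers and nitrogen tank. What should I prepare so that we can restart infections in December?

Most people would freeze the filtrate, but that reportedly destroys infectivity. The claim is weakly documented, and testing a thawed aliquot would check it. Meanwhile, make carrier cells.

Filter out CroV with two 0.22 µm passes, then let the virophage integrate for a week in a Cafeteria strain free of inducible virophages. Isolate clones by dilution and cryopreserve the qPCR positives alongside untreated cells. In December, wake the virophage by infecting a revived clone with CroV, then amplify it through one low-dose round in the untreated strain with CroV. Complete a practice recovery before June.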